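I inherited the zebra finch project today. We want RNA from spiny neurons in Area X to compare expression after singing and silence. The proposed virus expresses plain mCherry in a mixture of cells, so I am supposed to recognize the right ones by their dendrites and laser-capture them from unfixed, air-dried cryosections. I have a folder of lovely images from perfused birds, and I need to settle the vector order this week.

Those fixed images cannot settle it, because free mCherry apparently leaks away once unfixed sections thaw and dry. I need dendrites, so I will order directly fused ChR2-YFP and label sparsely. Its multipass anchor preserves outlines through drying, ethanol and xylene. The tissue evidence comes from mouse dentate gyrus, so I must check that I can distinguish finch cell types after the entire unfixed procedure. If somata were enough, I would first pilot soluble tdTomato or EGFP, embedding fresh and keeping sections frozen until quick dehydration.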